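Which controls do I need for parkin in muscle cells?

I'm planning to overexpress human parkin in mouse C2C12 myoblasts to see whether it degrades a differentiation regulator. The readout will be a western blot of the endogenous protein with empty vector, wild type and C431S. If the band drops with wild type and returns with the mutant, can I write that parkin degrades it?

Measure the regulator's mRNA in all three conditions before writing that. Parkin also represses transcription, and C431S can weaken that repression, so a returning band may reflect restored synthesis. Whether this affects your gene in myoblasts is what the RNA will tell you.

Keep the mutant if wild type leaves the transcript alone or both constructs reduce it equally.

If the mutant represses less, the first thing to try is a stable lentiviral line expressing catalytically intact parkin with a nuclear export signal on its N terminus. Look for a cytosolic shift by microscopy and fractionation, using lamin B1 and tubulin as markers. Pay particular attention to dose: the fusion can be far scarcer than ordinary parkin, so titrate wild type to the same level.

Then repeat both measurements. If matched wild type lowers RNA and protein and the fusion lowers neither, test promoter occupancy and a reporter lacking the binding site. If the fusion lowers only the protein, test for degradation by measuring ubiquitination and half-life.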